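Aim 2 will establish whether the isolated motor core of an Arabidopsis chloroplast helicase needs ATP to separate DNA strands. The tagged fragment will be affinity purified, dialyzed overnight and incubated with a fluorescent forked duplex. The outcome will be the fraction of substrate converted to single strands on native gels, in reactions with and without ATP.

Unwinding without added ATP will not be scored as ATP independence or contamination at first pass. The thioredoxin-tagged Wildcat Gp80 core shows such activity in vitro until dialyzed further, likely because nucleotide co-purifies. If our fragment unwinds unaided, we will redialyze half and hold half equally cold. A260/A280 dropping from near 1 toward 0.6 will loosely guide the duration. Both halves will be retested at equal concentrations, with and without 4 mM ATP. If dependence appears only after redialysis, we will use that material and report that unwinding required ATP after extended dialysis.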